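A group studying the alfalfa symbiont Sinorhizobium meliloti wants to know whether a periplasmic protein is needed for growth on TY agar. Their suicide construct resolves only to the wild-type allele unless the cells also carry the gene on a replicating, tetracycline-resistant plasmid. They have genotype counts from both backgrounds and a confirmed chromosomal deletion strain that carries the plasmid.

A deletion colony is the end of a chain of events, so its expected count is

D = N × a × c × s × g.

Here N is the number of cells, a is the chance of forming the deletion, c is its relative success among siblings, s is survival of counterselection, and g is the chance of growing into a colony under ordinary conditions. Essentiality means that g is near zero. Yet any tiny factor empties the plate, and the plasmid might rescue a different one.

To isolate g, start from the finished deletion and displace the plasmid without counterselection. Introduce an empty plasmid of the same incompatibility group with another marker. In parallel, introduce its gene-carrying version under identical conditions. Select only the incoming marker on TY, allow for slow growth, and screen for tetracycline sensitivity. Verify candidate nulls by PCR and Southern blot.

Delivery and displacement roughly cancel in the ratio of verified empty replacements to verified control replacements. A ratio near one shows dispensability on TY and supplies the null. Zero, with a productive control, supports essentiality. Rare nulls need sequencing for suppressors, and failure of both plasmids calls for regulated depletion.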